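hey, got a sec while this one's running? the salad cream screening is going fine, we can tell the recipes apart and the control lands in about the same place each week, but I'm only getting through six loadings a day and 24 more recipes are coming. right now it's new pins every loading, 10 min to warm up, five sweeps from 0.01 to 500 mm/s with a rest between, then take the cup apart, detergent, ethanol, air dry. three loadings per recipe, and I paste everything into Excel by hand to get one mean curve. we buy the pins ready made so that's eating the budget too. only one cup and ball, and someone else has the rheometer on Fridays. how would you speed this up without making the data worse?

I'd go to two loadings per recipe, three sweeps per loading, and reuse the pins. That could get you to nine or ten loadings a day, finishing in about seven instrument days including controls, instead of twelve or more.

- Check the cuts on your existing data first. Recalculate using only the first two loadings and three sweeps. If the same recipes still separate, go ahead, adding a third loading for close calls or duplicates that disagree.
- Keep sweep one, and compare recipes sweep by sweep instead of as one mean curve. Shear and warmth change the sample, and friction can fall more between sweeps in reduced-fat recipes thickened with starch or gum than in full-fat ones. Pooling sweeps or dropping the first can therefore hide real differences.
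- Trim the slow end if you can. Those points are often the most time-consuming and noisiest, but recipes may differ most at the low-speed friction peak, so start at 0.1 or 1 mm/s only if your differences lie above that in each sweep. Run the control and two similar recipes both ways, since this changes the shear history.
- Try one set of pins a day. Wash them with mild detergent, rinse well, and run the control first and last until you trust them. If sweep one is high only on new pins, run them in beforehand. Silicone pins wear and pick up oil, so change them sooner if the control leaves its usual range. If you see carryover, fall back to one set per recipe.
- Shorten the cleaning. Wipe out the bulk, wash in place if the cup allows it, rinse, and dry with oil-free air or nitrogen. Keep ethanol contact brief on reused pins.
- Warm the next sample during the current run. Use a closed pot in a water bath, for the same time for each. Three to five minutes in the cup should then do, provided the temperature has settled.
- Stop pasting by hand. Spend a Friday setting up Excel's Power Query to import a folder of exports and average same-numbered sweeps across loadings, keeping each loading's curves visible.

Put each recipe's two loadings on different days in shuffled order, so pin wear can't pass for a recipe effect. If cleaning is still the bottleneck, price a second cup and ball. Casting your own pins only pays if this work will continue for months.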